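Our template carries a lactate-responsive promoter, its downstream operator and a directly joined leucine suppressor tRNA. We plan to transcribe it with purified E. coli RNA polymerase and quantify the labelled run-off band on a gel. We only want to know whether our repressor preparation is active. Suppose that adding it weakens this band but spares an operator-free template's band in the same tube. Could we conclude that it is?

Your operator will be copied onto an RNA that normally needs an exact 5′ end, and additions like that can leave a product abundant but useless. In cells, this extension abolishes suppression despite RNase P, and a hammerhead cutting just ahead of the tRNA restores it. A stop-codon reporter would therefore tell you little about repression with this template.

Your measurement, though, never asks the tRNA to function. An inactive transcript incorporates label just as an active one does, so the extension cannot change the answer. The unaffected internal control also argues against general RNase contamination or polymerase inhibition. Yes, you could conclude that the preparation represses. Use the template as it stands, and normalise its band to the control in each lane.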